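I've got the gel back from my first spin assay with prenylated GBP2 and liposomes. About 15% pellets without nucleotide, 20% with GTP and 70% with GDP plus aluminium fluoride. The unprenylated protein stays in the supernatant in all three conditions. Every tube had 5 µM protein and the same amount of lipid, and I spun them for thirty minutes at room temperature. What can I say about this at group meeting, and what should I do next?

You can say that, in one experiment, GBP2 sedimented in a way that required prenylation and was strongly promoted by GDP plus aluminium fluoride. That fits activation-dependent membrane binding, but you can't call it binding yet. Prenylated GBPs can polymerise without lipid under these conditions, and polymers could give the same pattern.

Treat 15% and 20% as indistinguishable for now. The low GTP value is unsurprising, because 5 µM protein can consume much of the nucleotide, letting assemblies fall apart during a thirty-minute spin.

Next, repeat all three conditions with and without liposomes, preclearing the protein at the assay speed to remove aggregates. Load equal fractions of supernatant and pellet, and aim for three independent runs. If the 70% drops to background without lipid, you have good evidence for binding. If it stays high, use flotation through a sucrose step gradient, where bound protein rises with the liposomes and free polymer stays below. Keep GDP, magnesium and aluminium fluoride in every layer.

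To revisit GTP, add 2 mM immediately before a ten-minute spin, with a GTPγS sample alongside. Save a few microlitres of each reaction before spinning for negative stain, too. A picture of coated vesicles or free polymers would make a useful companion to the gel at group meeting.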